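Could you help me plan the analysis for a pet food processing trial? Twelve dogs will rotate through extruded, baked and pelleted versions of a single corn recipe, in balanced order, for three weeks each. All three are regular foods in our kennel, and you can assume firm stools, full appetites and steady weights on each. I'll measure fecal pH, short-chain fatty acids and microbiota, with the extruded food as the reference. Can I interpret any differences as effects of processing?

Yes. A reference becomes misleading when it makes the animals ill, as starch-free food with roughly 45% dextrose does in dogs. The diarrhea is thought to account for their very different feces, which are easily mistaken for evidence that starch is beneficial. Your reference is the same corn recipe as the other foods, and the dogs tolerate all three, so that problem does not arise.

Sample at the end of each period, and keep up routine stool, intake and weight records. Fit food and period as fixed effects and dog as a random effect. Estimate all three pairwise differences, adjusting for multiple comparisons.

Be prepared for modest effects. Processing variants of a corn recipe can differ fourfold in resistant starch yet give similar total fatty acids and microbiota, while pH and fatty acid proportions differ without following resistant starch content. The picture changes from lab to lab, so assay your finished foods and check that relationship in your kennel.

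Keep the extruded reference, and report the differences as effects of processing.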